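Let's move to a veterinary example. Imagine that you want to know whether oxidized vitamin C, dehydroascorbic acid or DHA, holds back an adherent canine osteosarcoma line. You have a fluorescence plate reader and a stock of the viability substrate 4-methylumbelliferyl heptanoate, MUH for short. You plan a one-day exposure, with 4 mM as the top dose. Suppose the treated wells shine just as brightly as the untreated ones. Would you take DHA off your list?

Stain those very wells for protein before you decide. Straight after reading MUH, wash twice with cold phosphate-buffered saline, fix for 30 minutes at 4 °C in 10% trichloroacetic acid, and do a standard sulforhodamine B stain, or SRB. Set each assay's untreated control to 100%, and compare them at your top dose.

I ask because of what happens in human glioblastoma cells. There, a day in 4 mM DHA lowers SRB by as much as half or so, and MUH hardly responds, although the two agree about the far more toxic ascorbate. That gap isn't established for dog cells, so let your own plate tell you.

Now, why would MUH miss it? The cause is unknown. MUH measures esterase activity, so perhaps the remaining cells each have more, or perhaps the signal has reached a plateau. You don't need to settle that to make your choice. If protein falls beyond the spread of your replicates while fluorescence holds steady, show both results, go with SRB, and keep DHA on your list.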